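How can something that works fail a test of whether it works?

Gene editors use pairs of guide RNAs to direct nickases, enzymes that cut one DNA strand each. Testing guides singly with an enzyme that cuts both strands rejects some that perform well in pairs, possibly because that test depends on a second cutting domain which nickases never use.

Food laboratories detect bacterial genes with LAMP, a DNA amplification method, often using a dye that responds to acidification. A weak reaction can make DNA without enough acid to change the colour, so contaminated food passes.

Both tests set a condition that a true positive need not meet.

**Exercise**

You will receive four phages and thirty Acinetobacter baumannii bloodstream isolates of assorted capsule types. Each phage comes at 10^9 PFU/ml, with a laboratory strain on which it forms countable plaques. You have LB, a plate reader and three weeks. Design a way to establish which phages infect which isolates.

**Solution**

The convenient tests ask for more than infection, and so risk rejecting true hosts. Phage replication corresponds to useful nicking or DNA synthesis, while plaques or reduced turbidity correspond to the double cut or colour change. In A. baumannii, replication in broth can occur without either sign, making host ranges look too narrow. Why agar and broth disagree is unknown, and the analogies don't explain it.

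Begin by spotting dilutions, and accept discrete plaques as positive. Treat untouched lawns and clearing alone as unresolved. For those pairs, dilute overnight cultures 1:100 into 6 ml LB with 10^4 PFU/ml phage. Shake triplicates at 37°C for three days, transferring 1:100 daily, beside known-host, phage-only and bacteria-only controls. Titre daily filtrates on the supplied plaquing strain. Two transfers reduce the input to about 1 PFU/ml, so readily countable phage at the end, with clean controls, demonstrates replication.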